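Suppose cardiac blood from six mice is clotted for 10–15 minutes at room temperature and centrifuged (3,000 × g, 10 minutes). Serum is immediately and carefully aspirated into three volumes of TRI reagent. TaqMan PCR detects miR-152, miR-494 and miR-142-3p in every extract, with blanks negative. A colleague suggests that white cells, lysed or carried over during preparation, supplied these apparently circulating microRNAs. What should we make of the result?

Your colleague's idea needs white cells either to escape the spin or to rupture before it. At 3,000 × g, a leukocyte sediments at roughly a millimetre or two per second, so it clears a centimetre of serum in seconds, and you allowed 600. Many are already trapped in the clot, and careful aspiration should leave very few to meet the TRI reagent.

Lysis is also poorly favoured. White cells survive for hours in drawn blood, whereas yours waited 10–15 minutes. PCR is sensitive, though: with roughly 5,000 leukocytes per microlitre, even 0.1% lysis would release five cells' contents per microlitre. That could add to miR-142-3p, which is abundant in blood cells. However, explaining away the result requires all three microRNAs to be essentially absent beforehand, which is unlikely given that cell-free blood normally carries stable microRNAs in proteins and vesicles. Your blanks exclude reagent contamination but do not address this point.

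I would accept that all three are present in serum and most likely circulate, with white-cell contamination an unlikely explanation for their detection. This does not identify their tissue of origin or their exact levels in vivo, and miR-142-3p may well be released naturally by leukocytes.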